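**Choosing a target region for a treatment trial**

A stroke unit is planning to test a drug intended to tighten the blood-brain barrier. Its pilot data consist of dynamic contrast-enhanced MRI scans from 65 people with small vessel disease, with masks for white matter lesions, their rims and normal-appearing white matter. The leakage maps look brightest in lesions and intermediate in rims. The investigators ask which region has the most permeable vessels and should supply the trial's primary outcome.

Picking the brightest region could build the trial around a difference in vascular anatomy. The mapped Patlak slope, PS, approximates permeability multiplied by vessel surface area, and a drug that tightens walls may do nothing about an excess due to surface. Before choosing, analyse the pilot as follows.

1. Clear cerebrospinal fluid from the lesion masks, excluding voxels with fluid probability above 0.05 or T1 above 4000 ms.
2. Fit each person's region-averaged curves for both PS and the intercept, plasma volume (vp).
3. Compare both across regions. Laboratories disagree about the direction of lesion vp, rim vp and rim PS, so establish these locally. Plot PS against vp, looking for overlapping ranges and straight, roughly parallel trends.
4. Run the decisive comparison by fitting `mmrm(PS ~ region + vp + us(region | id), data = d)` and the same model without vp. Tabulate regional vp, its coefficient and both sets of contrasts with confidence intervals.
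5. Test their stability. Separate vp into personal means and regional deviations, add age, sex and vascular risk factors, and refit with extended Tofts, since Patlak fitting can itself couple PS to vp.
6. Calculate depth from distances to cortex and ventricle as d_cortex / (d_cortex + d_ventricle). Cut normal white matter into three equal-volume bands and compare lesions at matching depth.

A region whose excess survives adjustment is a reasonable candidate, although higher permeability remains unproven. Do not discard a region merely because its excess disappears. Lesions may contain fewer, wider vessels, which hold more plasma per unit of wall, so adjustment can conceal the very defect the drug targets.

If the choice hinges on that ambiguity, obtain a separate surface estimate, for example from vessel architecture imaging, and divide PS by it. In the protocol, describe unadjusted PS as leakage per tissue volume and specify both analyses in advance.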